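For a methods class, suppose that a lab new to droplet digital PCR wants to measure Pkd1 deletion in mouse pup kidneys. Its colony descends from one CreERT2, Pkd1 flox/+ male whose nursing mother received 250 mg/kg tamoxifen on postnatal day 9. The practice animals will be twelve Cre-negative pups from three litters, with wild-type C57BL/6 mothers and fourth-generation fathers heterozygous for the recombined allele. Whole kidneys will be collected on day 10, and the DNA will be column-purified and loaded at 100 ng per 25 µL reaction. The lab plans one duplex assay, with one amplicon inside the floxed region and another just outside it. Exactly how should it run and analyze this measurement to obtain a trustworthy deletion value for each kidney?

Your pups' pedigree determines what the assay should see. They have no Cre, so any deletion is inherited and present in every cell. Each kidney should have either no deleted alleles or half of them deleted.

After recent Cre activity, excised circles could persist and be counted as intact Pkd1. Here, excision happened generations ago, and a nonreplicating circle cannot have persisted through that breeding. Inheritance likewise rules out tamoxifen-induced mosaicism and effects of kidney cell composition.

Overloading is not a problem either. At about 3 pg per haploid genome, 100,000 pg/3 gives roughly 33,000 copies. With 0.85 nL droplets, that is 33,000 × 0.85/25,000, or about 1.1 copies per droplet, comfortably within range. The neighboring amplicons will often share a DNA fragment and hence a droplet, but this does not bias the concentration calculated separately for each channel.

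Your planned duplex is therefore right as it stands. Run each kidney at the stated load with FAM and HEX probes, using an annealing temperature that separates the clusters cleanly and the ordinary wild-type and no-template controls. Accept wells with at least 10,000 droplets, and set thresholds consistently from the controls.

For each channel, calculate copies per droplet as the negative natural logarithm of the fraction of droplets negative in that channel, counting double-positive droplets as positive in both. Report percent deletion as 100 × (1 − inside/outside), using those two concentrations, with the software's confidence interval.

You should see ratios near 1, meaning 0% deletion, or near 0.5, meaning 50%, generally within a few percentage points. Each pup has an even chance of being a carrier, so the split need not be exactly equal, but I am highly confident that you will get only those two values.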